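Limits chosen for ordinary cases silently remove real ones that fall outside them. Protein identification searches, for instance, customarily allow two uncut sites per peptide. Brief, hot digestion of bacterial extracts can leave many peptides with more. Those sequences are never scored, so the output gives no hint of what is missing.

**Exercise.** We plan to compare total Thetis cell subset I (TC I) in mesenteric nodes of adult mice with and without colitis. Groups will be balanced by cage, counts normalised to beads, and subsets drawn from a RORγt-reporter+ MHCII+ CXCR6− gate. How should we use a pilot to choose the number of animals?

**Solution.** A pilot inherits any filter applied before counting, and replication cannot restore what that filter removes. The reporter gate corresponds to the search limit, and weakly expressing TC I to the unscored peptides. If colitis altered RORγt expression, a well-powered experiment could mistake this for altered abundance.

In two-week-old mesenteric nodes, the reporter misses 40–50% of TC I. A loss in inflamed adult nodes is plausible but needs checking. A search limit can be raised, but this gate needs replacing, because the missing cells lack signal and mostly escape fate mapping too.

Run the pilot on lineage-negative, CXCR6−, MHCII-high, NCAM1+ leukocytes without selecting on RORγt. Validate the reporter-negative cells by sequencing in both groups, then calculate animal numbers from the variation in these totals.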